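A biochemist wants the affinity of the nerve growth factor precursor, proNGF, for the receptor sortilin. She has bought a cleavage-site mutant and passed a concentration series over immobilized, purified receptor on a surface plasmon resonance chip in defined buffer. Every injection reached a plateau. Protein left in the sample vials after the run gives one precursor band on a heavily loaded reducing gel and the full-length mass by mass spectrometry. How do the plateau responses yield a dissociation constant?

Begin with what can generate the signal. The instrument responds to mass bound at the surface, so every binding species in the sample contributes. A fitted constant belongs to the precursor only if the precursor is what binds.

That condition can fail when a cleavage-site mutant is expressed in cells. Lines differ in their proteases, and a mutant that stays whole in one may be cut in another, possibly at a backup site. In that setting, one scans the whole precursor for other convertase motifs and checks the medium of each host. Here, the assay contains no cells, and the injected material was still full length after the run. There is no appreciable mature product to account for, so the ordinary derivation applies.

1. Let C be the precursor concentration, which continuous flow holds constant. State whether it is expressed per dimer or per chain.

2. Let R be the response after subtracting the reference surface and a buffer injection, and let Rmax be the response at saturation. Free sites are then proportional to Rmax − R.

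3. For independent, equivalent sites, binding proceeds at ka × C × (Rmax − R), and dissociation proceeds at kd × R, where ka and kd are the rate constants.

4. At the plateau, these rates are equal. Defining KD = kd/ka and rearranging gives R = Rmax × C/(KD + C).

5. Fit the plateau responses against concentration by nonlinear regression, estimating KD and Rmax together. Concentrations should extend well below and above KD, because a curve that never approaches saturation cannot separate the two parameters.

6. Inspect the residuals and repeat injections. Since proNGF is a dimer, use a low receptor density to limit bridging, and call the constant apparent if it depends on density.

She can report the fitted value as the affinity of this mutant precursor for sortilin, with no further processing controls.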